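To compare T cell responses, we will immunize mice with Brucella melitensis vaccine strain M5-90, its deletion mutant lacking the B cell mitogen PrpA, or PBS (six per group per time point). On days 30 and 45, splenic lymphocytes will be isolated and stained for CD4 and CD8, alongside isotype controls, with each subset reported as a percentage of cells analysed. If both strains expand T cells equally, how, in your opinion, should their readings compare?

The tempting expectation is that equal T cell expansion will give equal CD4 and CD8 readings. That holds only if the rest of the analysed population is also the same size in both groups, because each percentage depends on every other cell in the sample.

Here there is a specific reason to doubt that. B cells are the largest lymphocyte population in the mouse spleen, roughly half or more, and the two strains differ in a B cell mitogen. If PrpA acts as expected, M5-90 will expand B cells more than the mutant does, diluting the T cells in that group.

The effect could be substantial. As a rough illustration, suppose both groups have 30 million T cells and 10 million other non-B cells. With 60 million B cells in the mutant group, T cells make up 30%. With 90 million in the M5-90 group, the same T cells make up about 23%. The mutant would seem to give a T cell response 30% stronger, although the numbers are identical. The real gap depends on how much B cell expansion persists at days 30 and 45.

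Six mice per group cannot average away this bias, and isotype controls only assess nonspecific staining. PBS mice do not correct it either, and M5-90 could even read below them despite real T cell expansion. An unchanged CD4:CD8 ratio would be consistent with dilution, but would not prove it.

The remedy is to count total viable cells recovered per spleen, add CD3 and CD19 to the stain, and report absolute numbers of CD4 T cells, CD8 T cells and B cells.

With equal T cell expansion, I would therefore expect higher CD4 and CD8 percentages in the mutant group for as long as the B cell difference lasts, while absolute T cell counts per spleen should match.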